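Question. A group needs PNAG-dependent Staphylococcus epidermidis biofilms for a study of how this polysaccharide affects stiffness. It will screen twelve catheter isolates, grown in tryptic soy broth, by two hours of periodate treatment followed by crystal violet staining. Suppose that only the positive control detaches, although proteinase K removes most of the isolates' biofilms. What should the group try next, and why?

Model answer. The screen rejects candidates for surviving a treatment that modifies the material of interest without necessarily fragmenting it. Survival then has two possible meanings: the material is unimportant, or it still works in its modified form. A control shows only that one particular structure gives way.

Periodate opens rings in PNAG, whereas breaking the backbone takes further hydrolysis. Probably for this reason, it can leave even heavy producers attached. The screen may therefore undercount, sending the group after new isolates when suitable ones are already in its freezer. The protease result is no evidence against this, because a matrix with two necessary components fails when either is cut.

The group should retest the same twelve, since periodate resistance does not establish PNAG independence. It should treat washed biofilms with PNAG-cleaving dispersin B (20 µg/ml, 30 minutes, 30°C) against buffer controls, and confirm production by anti-PNAG dot blot. Resistance appears in some laboratories and not others, so parallel periodate wells are needed to check for it here. Isolates that dispersin B detaches qualify as PNAG-dependent, and those also detached by proteinase K should enter the study as mixed.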